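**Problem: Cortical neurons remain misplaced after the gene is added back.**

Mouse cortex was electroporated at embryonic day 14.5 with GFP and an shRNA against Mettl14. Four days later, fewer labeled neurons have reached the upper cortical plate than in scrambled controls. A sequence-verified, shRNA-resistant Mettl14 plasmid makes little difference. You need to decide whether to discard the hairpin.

**Possible cause:** METTL14 works in a heterodimer with METTL3 and depends on it for stability. Although METTL3 was never targeted, there may be too little available to support the added protein. The failed rescue therefore does not establish an off-target effect.

**Remedy:** Keep the hairpin and repeat the rescue with both subunits.

1. Alongside the scrambled control, test the hairpin with empty vector, resistant METTL14, METTL3, and the two together. Use promoters active in the same cells at the same stage.
2. Express METTL3 and the pair without knockdown to reveal overexpression effects.
3. Vary the METTL14 dose with METTL3 present, and keep the lowest that rescues fully.
4. Score at four days, comparing each group with both knockdown and control.

Recovery with only the pair supports a specific, partner-dependent defect. Confirm that Mettl3 knockdown causes similar misplacement.

**Caution:** Evidence for this remedy in cortex comes from a different complex. Check that it applies by blotting soluble and total METTL14 expressed with and without METTL3.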